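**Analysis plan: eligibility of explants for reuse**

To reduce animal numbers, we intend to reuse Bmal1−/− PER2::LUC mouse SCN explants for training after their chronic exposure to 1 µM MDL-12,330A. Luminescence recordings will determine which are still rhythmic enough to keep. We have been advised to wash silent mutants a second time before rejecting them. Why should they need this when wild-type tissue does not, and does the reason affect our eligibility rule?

The cause is unknown, and the mutants may just need more time. What happens is that wild-type rhythms return immediately after one washout, while Bmal1−/− rhythms usually return only after two, a difference described qualitatively and not counted. The reason does not affect our rule, because another wash with continued recording covers both washing and waiting. We will move silent mutants to fresh, drug-free medium again, using four days as a provisional interval, and record for another week. Any explant then showing repeated peaks, however unevenly spaced, will be kept.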